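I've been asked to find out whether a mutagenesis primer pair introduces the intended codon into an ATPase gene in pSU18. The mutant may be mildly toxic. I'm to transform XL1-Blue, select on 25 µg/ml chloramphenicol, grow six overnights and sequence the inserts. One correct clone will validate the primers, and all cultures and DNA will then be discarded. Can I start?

I'll be growing something costly before looking at it, so cells that ease the cost may get ahead. Wrinkly Pseudomonas cultures acquire smooth variants that way, probably by escaping expensive matrix production. My equivalent would be host IS10 landing upstream of cat, which this dose can select, probably because resistance improves. For a plasmid I meant to keep, I'd use about 10 µg/ml and look for an extra 1.3 kb.

It could well happen in these tubes. But it alters the backbone and leaves the insert as it was. The codon will read the same either way, and no DNA goes on to another experiment. I'll use the 25 µg/ml plates and sequence the six inserts as planned.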